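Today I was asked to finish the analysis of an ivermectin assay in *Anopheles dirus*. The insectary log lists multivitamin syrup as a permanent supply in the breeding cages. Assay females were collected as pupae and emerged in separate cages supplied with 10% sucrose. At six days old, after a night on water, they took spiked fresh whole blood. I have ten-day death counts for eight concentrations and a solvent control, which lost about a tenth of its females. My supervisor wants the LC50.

The syrup in the log catches my eye, because adult *An. dirus* kept on multivitamins up to the pre-feed fast can give a substantially inflated ivermectin LC50. Had that happened here, I would want a repeat with vitamins confined to the first 48 hours and a sucrose-only group beside it.

But the syrup was in the breeding cages. The tested females were moved before they emerged and never drank it, so I have no supplementation effect to account for. Their meal was fresh whole blood, which is what I want the estimate to describe. I can do the usual fit.

I will use mortality = b + (1 − b) × C^h / (LC50^h + C^h), with C as the meal concentration, and estimate the baseline b, slope h and LC50 together. Losing around a tenth of controls is unremarkable on sucrose, and b allows for it. After checking that the concentrations bracket the midpoint and that the curve follows the counts, I will send the estimate and its confidence interval without adjustment.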